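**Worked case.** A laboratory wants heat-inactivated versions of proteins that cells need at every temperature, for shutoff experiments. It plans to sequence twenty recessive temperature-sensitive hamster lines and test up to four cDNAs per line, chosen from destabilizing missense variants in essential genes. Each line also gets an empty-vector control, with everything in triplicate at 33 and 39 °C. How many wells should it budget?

The count depends on a narrow selection rule, and such rules lose true cases that depart from the expected type. Here, any line lacking a gene needed only in the heat will go unsolved, since truncations and dispensable genes are excluded. A project seeking every line's cause would need broader panels.

That loss matters only if the rejected cases are wanted. This laboratory needs proteins that are always required and can be switched off, and a missing, normally dispensable protein cannot serve. Solving those lines would add no usable allele, so the usual filter stands. Budget for twenty lines, five constructs, three replicates and two temperatures, or at most 600 wells.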